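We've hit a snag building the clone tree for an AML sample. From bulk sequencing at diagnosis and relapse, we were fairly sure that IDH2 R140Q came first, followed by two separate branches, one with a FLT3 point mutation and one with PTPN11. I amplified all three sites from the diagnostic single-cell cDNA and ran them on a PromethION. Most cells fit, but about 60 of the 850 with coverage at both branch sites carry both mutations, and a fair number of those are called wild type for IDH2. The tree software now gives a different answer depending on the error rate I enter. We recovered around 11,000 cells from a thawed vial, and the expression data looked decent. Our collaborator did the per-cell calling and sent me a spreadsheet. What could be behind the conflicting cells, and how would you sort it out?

My best bet is doublets plus allelic dropout, with your original tree intact. Recovering 11,000 cells from one standard 10x lane gives roughly 8 to 9% doublets. Only some will pair the two branches, but requiring coverage at both sites enriches for them.

- Doublets should have higher UMI counts and scDblFinder scores, although pairs of similar blasts can escape detection.
- Ambient RNA from thawing, PCR chimeras or barcode errors usually leave one mutation supported by a single molecule. Require unambiguous barcodes and at least two mutant UMIs, with three or more reads each. Spurious molecules can survive consensus calling, so also make a strict call set requiring each barcode and UMI pair to appear in the short-read data for that gene. This loses real molecules too, so check whether double mutants fall more than the lost coverage predicts.
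- Dropout probably explains the IDH2 calls, since one transcript from a heterozygous cell looks wild type half the time. Treat calls with fewer than about five reference UMIs and no mutant ones as missing.

First ask your collaborator for mutant and reference UMI counts per cell and site, whether they called from reads or molecules, and whether they matched UMIs or only barcodes to the short reads. Compare the 60 with the rest, filter, and rerun the tree with separate dropout and false positive rates.

If well supported double mutant singlets remain, check whether FLT3 and PTPN11 moved independently at relapse. Targeted single-cell DNA sequencing or genotyping individual colonies would settle whether there is a real subclone.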